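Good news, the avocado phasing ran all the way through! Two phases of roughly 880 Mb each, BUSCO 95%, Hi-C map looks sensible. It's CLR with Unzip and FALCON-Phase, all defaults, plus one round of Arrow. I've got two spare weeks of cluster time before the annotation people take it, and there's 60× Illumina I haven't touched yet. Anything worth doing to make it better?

Yes, I'd use the Illumina for polishing, then scaffold with the Hi-C. Your numbers look healthy for avocado, but CLR after one round of Arrow usually retains small indels that cause frameshifts in gene models.

Spend the first day running Merqury (k=21) on each phase and on both together, assuming the reads come from the same tree. Also compare combined completeness with that of the Unzip primaries plus haplotigs. FALCON-Phase can trim haplotigs to their aligned span, discarding haplotype-specific ends, which BUSCO will barely notice. If completeness clearly fell and the minced total is well short of the input, allowing for unplaced haplotigs, edit the placement script to report each haplotig's start as zero and its end as its full length. Rerun from placement before polishing, recheck completeness, and keep unplaced haplotigs as an alternate set. If duplicated BUSCOs within a phase exceed about 10%, check read depth and try purge_dups, inspecting what it removes.

Next, run a second round of Arrow with both phases and the organelle genomes in one reference, so reads can find their own haplotype. Follow with one or two Illumina rounds using BWA-MEM and FreeBayes, filtering the edits through Merfin. Regions identical between phases get mapping quality zero, so check that your filters aren't leaving them unpolished. QV 40 is a good target. Stop when it plateaus, since extra rounds can erase real haplotype differences.

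In week two, unless you already have chromosomes, scaffold one phase with YaHS and curate it in Juicebox, aiming for 12. Then run FALCON-Phase's scaffold stage, because the first pass only phases within contigs. If time gets tight, prioritise the polishing and one well-curated phase.

Finish with Merqury, BUSCO and a contamination screen with FCS-GX. Freeze the sequence names and coordinates before handing over, as later edits mean lifting over the annotation.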